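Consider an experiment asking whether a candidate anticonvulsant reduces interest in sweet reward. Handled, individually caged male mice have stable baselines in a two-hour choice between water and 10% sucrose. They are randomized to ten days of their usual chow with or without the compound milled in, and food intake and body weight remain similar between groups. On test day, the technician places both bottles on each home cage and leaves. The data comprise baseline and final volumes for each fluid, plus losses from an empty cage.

Before choosing a baseline, ask what happened to the animals just before they drank. An unfamiliar intraperitoneal injection, even of saline, can send well-handled mice to the water bottle and depress preference with little change in sucrose intake. Experiments dosed that way call for daily vehicle injections until water drinking settles.

Here the compound arrives in the food, and the final session begins like any other. There is no injection to become accustomed to, so the existing baselines are suitable and the ordinary analysis can proceed.

Subtract the empty-cage loss from each reading and calculate preference as 100 × sucrose / (sucrose + water). Compare final preference between diets, using baseline preference as a covariate and the mouse as the experimental unit. Report the difference with its confidence interval, and show the two fluid volumes alongside it as usual.

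If treated mice drink less sucrose and show lower preference than controls, the result supports a reduction in sweet preference caused by the treatment. No additional preparation or repeat test is needed.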